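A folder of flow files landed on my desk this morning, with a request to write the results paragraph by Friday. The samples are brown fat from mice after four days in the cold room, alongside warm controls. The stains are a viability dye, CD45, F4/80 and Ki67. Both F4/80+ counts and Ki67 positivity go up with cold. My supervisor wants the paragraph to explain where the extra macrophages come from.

A quick draft saying "macrophages expand by local proliferation" would assume that the accumulating cells and the cycling cells are the same. In cold brown fat, F4/80 also picks up a growing population of monocyte-derived dendritic cells. A small minority could dominate my readout. If, hypothetically, 10% of the gate cycled at 45% and the rest at 1%, I would see 5.4%, mostly from that minority.

These stains cannot separate them. I will therefore write that F4/80+ myeloid cells increased in number and cycling, name dendritic cells as likely contributors, and leave the macrophages' origin open. Recruitment seems likeliest, although the support is indirect and comes from transcripts.

To settle it, I will propose a repeat with EdU given two hours before harvest on day four. After dropping eosinophils and monocytes, I will separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, subdividing those with CD11b and CD209a. Each gets its own count and labelled fraction. I can write "macrophage proliferation" only if the rise survives that separation.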